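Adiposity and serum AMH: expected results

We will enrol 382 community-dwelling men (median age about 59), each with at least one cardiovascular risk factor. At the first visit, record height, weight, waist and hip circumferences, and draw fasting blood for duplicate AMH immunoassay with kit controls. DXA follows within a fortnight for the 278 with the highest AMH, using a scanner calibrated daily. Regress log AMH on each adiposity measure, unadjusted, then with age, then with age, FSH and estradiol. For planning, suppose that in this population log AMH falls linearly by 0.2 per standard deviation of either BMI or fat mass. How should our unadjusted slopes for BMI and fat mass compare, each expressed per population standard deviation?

Your two regressions use different samples. BMI is available for all 382 men, whereas fat mass is available only for the 73% with the highest AMH. Missing scans need not bias a slope, but here selection depends on the outcome itself. Fatter men more often fall below the cutoff, so those who remain have unusually high AMH for their adiposity. This lifts the high-fat end of the line and flattens it.

The effect is substantial. If log AMH is roughly normal, removing its lowest 27% leaves about half its variance. When adiposity explains a modest share of that variance, the slope shrinks by about the same factor. Using population standard deviations does not undo this, and neither will adjusting for age or hormones.

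You should therefore expect a BMI slope near −0.20 and a fat mass slope of roughly −0.10 to −0.11, despite identical true effects. That gap would not show that BMI is the better correlate. Scan everyone, or choose the 278 at random. If the selection is fixed, use truncated regression or a likelihood model incorporating the unscanned men's AMH and anthropometry. Refitting BMI in the same 278 is a useful check, since it should flatten similarly.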